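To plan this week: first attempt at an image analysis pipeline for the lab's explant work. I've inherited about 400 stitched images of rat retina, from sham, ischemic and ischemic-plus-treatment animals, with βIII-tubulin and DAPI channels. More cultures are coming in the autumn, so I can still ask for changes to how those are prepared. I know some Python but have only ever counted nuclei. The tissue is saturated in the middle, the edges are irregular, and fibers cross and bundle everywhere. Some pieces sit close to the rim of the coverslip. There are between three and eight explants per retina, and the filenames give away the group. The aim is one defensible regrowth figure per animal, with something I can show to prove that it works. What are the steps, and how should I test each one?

I'll measure neurite crossings at fixed distances from the explant edge, which tolerates tangles better than tracing, though bundles undercount. Tubulin area is an unsafe cross-check: ischemia increases glial outgrowth, and some glia express βIII-tubulin, mimicking regrowth. DAPI can't exclude their processes, which often lack nuclei, so without GFAP restaining, my counts are provisional.

First I'll script coded filenames, check pixel sizes and acquisition settings, and reserve 30 images for development and 30 for validation, from different animals across all groups.

In scikit-image, I'll segment the body from blurred DAPI, keeping the largest filled object, so central saturation won't matter. I'll mask the coverslip rim and inspect every overlay. For fibers, I'll subtract background, apply a Sato ridge filter, threshold and skeletonize, keeping thin, continuous fibers and checking against hand tracings and empty glass.

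A distance transform gives contours every 100 µm. I'll count crossings, correct for the usable fraction of each contour, and exclude explants missing over half. Synthetic fibers and artificially cropped images will test both steps.

My figure will be crossings summed from 200 to 1,000 µm, averaged per animal, including attached explants with zero growth. Animals are the n.

With settings frozen, I'll compare the validation set with two people's blind counts. Overlays and a Bland-Altman plot are my proof, provided error is near the human disagreement and similar across groups. After unblinding, I'll check that conclusions survive shifting the threshold by 20%.

For autumn, I'll request equal-sized punches from matched eccentricities, one centered per coverslip, with fixed exposures and GFAP co-staining. I'll then count GFAP-negative fibers and check how much glia my pipeline admits per group, resolving overlaps by confocal because axons often run along glia.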